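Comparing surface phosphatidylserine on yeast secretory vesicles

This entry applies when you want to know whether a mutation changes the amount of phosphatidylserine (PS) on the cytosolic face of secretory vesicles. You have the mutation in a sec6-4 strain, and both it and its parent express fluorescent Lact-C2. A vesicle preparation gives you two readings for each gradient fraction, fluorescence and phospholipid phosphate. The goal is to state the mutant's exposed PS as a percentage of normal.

Most people first divide the mutant's fluorescence per phospholipid by the parent's. That understates any loss, because vesicles without PS also give a signal. In synthetic medium this background can reach roughly two-thirds of the parent's reading, so a modest drop may mean almost complete loss. Matching probe expression does not cancel it.

1. Use rich medium if possible, because background is lower there. Check viability after the temperature shift, since some fragile mutants survive better in synthetic medium.

2. **Grow sec6-4 cho1Δ with the same probe, in the same medium, every time.** It makes no PS and therefore measures your background. It needs about 1 mM ethanolamine, so supplement all cultures alike.

3. Shift to 37 °C for two hours to accumulate vesicles. Lyse spheroplasts, clear at 13,000g, pellet at 100,000g, and float through 15–30% Nycodenz. Include 0.1 M NaCl to limit nonspecific binding.

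4. Measure fluorescence and phospholipid phosphate in every fraction. To identify the vesicles, find a phospholipid peak that coincides with Pma1 and is absent from unshifted cells. Calculate fluorescence per phospholipid there and in neighbouring fractions. The assay covers only low-density vesicles and fails without a clean peak.

5. **Calculate relative exposed PS as (mutant − cho1Δ) / (parent − cho1Δ).** This removes background from both readings.

6. Repeat the calculation for each independent preparation and report uncertainty, which subtraction magnifies. Test the mutant against both controls. If it matches cho1Δ, report no detectable exposed PS. If the controls overlap, the assay is uninformative.

7. Measure total vesicle PS before blaming flipping, because reduced supply also lowers exposure.

The two-thirds figure rests on thin evidence, so rely on your own control. The formula assumes equal background across strains and a linear response above it, and neither has been demonstrated.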